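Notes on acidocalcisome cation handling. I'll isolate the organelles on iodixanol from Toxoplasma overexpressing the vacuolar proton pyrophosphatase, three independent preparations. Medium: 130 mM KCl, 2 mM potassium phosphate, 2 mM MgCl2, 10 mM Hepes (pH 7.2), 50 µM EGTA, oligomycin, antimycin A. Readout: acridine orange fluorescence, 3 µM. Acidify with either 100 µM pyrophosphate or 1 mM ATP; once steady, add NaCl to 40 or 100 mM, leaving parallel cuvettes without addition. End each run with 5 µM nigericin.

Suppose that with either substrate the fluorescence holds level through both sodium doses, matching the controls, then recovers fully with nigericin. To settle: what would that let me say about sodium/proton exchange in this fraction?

Your larger sodium dose adds roughly 200 mOsm to a medium of about 280, so the organelles could shrink and release protons or dye. That would mimic exchange, however, and your traces are flat. To hide exchange, shrinkage would have to cancel it closely at both doses with both substrates, which is unlikely.

The pumps could also replace protons as sodium drives them out. At the plateau, though, pumping already equals leakage, so an extra efflux amounting to a fair fraction of that leak should move the signal. Overexpressed pyrophosphatase might mask a weak exchanger, but the ATP runs don't rely on that enzyme. Sodium is at least 40,000 µM against 3 µM dye and would not run out, while nigericin confirms that a releasable gradient remained.

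Finally, 130 mM potassium could compete on a nonselective exchanger. Your doses give sodium-to-potassium ratios of roughly 0.3 and 0.8, ample for a sodium-preferring carrier, although one already busy with potassium might respond little.

You could therefore say that this fraction shows no detectable sodium/proton exchange at up to 100 mM sodium, with either pump providing the gradient. Tie the statement to this potassium-rich medium, since it doesn't exclude very weak or nonselective activity, or activity needing a factor lost during isolation.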